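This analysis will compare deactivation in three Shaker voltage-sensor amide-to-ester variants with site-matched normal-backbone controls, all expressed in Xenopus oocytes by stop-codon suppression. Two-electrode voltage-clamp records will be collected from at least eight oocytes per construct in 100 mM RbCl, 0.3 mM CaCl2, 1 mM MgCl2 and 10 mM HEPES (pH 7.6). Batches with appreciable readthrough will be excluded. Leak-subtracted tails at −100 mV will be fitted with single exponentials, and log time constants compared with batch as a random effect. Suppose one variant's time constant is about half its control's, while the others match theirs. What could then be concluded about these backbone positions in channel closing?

Each variant will be read against its site-matched control, so that a difference reflects the backbone substitution. At −100 mV reopening is slight, and a halved time constant means roughly twice the closing rate.

Rubidium slows closure by occupying the pore and may shift gating somewhat, but variant and control share both the solution and the pore sequence. A common slowing cancels in the difference of log time constants. To create a twofold effect, rubidium would have to act very differently on channels differing by one backbone linkage in the voltage sensor, away from its binding sites. That is unlikely, so the comparison stands, although the absolute time constants apply to rubidium.

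Provided its confidence interval excludes a ratio of one, the result will show that the ester at that position speeds deactivation about twofold. This implicates the local backbone, plausibly its hydrogen bonding, in stabilising the activated state relative to the barrier for closing. At the other two positions, the amide can be replaced without detectably changing closing at −100 mV.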